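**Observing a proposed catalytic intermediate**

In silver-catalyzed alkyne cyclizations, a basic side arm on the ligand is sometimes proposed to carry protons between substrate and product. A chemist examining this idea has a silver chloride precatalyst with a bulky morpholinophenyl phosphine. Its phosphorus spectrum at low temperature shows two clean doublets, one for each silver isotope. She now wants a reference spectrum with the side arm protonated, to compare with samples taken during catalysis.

Prepare this reference with cold HCl. Although a coordinating anion might seem an interference, chloride appears to protect the complex by converting its silver center into a soluble dichloroargentate. With the customary triflic acid, AgCl can drop out and the liberated phosphine takes the proton. Acetic acid is unlikely to protonate so weak a base.

1. Record the starting complex in CD₂Cl₂ at −70 °C.
2. Chill the tube in dry ice and introduce 0.25 µL of 4 M HCl in dioxane per µmol. A little concentrated aqueous acid also serves.
3. Acquire at −70 °C, then approach −50 °C in ten-degree steps until the phosphorus splitting emerges. Treat that temperature as the ceiling.
4. Require both a downfield N–H and a proton-decoupled ³¹P doublet, with coupling perhaps a quarter smaller than before. A singlet accompanied by a P–H doublet in the proton spectrum signals demetalation.

Experience is limited to one ligand, so repeat acquisitions to find where decay begins. The reference models a zwitterion and cannot stand in for a cationic catalytic intermediate.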